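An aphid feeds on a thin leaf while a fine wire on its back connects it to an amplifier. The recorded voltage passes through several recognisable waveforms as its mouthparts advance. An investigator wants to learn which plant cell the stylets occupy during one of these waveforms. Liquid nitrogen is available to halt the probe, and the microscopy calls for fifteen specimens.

Question 1. Where should the nitrogen land?

It should hit the upper leaf face during the chosen waveform, with the aphid hanging beneath and the recording running.

Question 2. Why not aim at the insect for faster cooling?

The flow tends to tear it loose, taking along the stylets that identify the cell. Using the leaf as a barrier helps, although this rests on experience, so check retention in a practice run.

Question 3. How many attempts are needed?

Allow 30 to 45, plus extras for dissection damage, because half to two thirds will still lose their stylets.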